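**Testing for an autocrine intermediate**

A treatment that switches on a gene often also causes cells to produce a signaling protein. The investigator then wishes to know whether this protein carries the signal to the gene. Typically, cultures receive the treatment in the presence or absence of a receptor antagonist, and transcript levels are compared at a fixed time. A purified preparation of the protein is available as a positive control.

The customary procedure verifies the antagonist on a convenient marker and interprets an unaffected target as independent. This invites false negatives, because signaling too weak to sustain the marker may still saturate the target. The risk is smaller when the target is unsaturated and no more sensitive than the marker.

Establish ligand dose-response curves for both genes, extending down to the target's baseline. For a competitive antagonist, effective ligand equals L/(1 + B/K), where L and B are the ligand and antagonist concentrations and K is the antagonist's dissociation constant. Aim for the foot of the target's curve. Doses may not transfer between cell types, so verify them directly: a nontoxic antagonist concentration must nearly abolish target induction by a fully inducing ligand dose that covers likely endogenous exposure.

Include this ligand control beside vehicle and treatment, all with and without antagonist. If it fails or is absent, report a negative result as unresolved. Corroborate with knockdown and protein measurements in lysate and medium, recognizing that incomplete knockdown has the same weakness.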